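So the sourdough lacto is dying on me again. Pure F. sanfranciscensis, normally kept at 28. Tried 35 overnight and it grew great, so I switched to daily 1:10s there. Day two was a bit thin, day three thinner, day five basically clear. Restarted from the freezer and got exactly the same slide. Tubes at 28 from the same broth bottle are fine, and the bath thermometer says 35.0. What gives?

Most likely 35 °C is just above what your strain can sustain. The species grows best at around 30 to 32 °C and falls off steeply above that. Healthy cells from 28 can manage a few divisions before heat damage catches up, so the first night looks great. But a daily 1:10 needs 3.3 doublings just to break even, and once they fall short, each transfer thins the culture further. The repeat from the freezer fits that, and your 28 °C tubes clear the broth.

Two other things could contribute:

- They may be finishing early and then sitting in warm acid, so that you transfer fewer live cells each day. The fix is to transfer in late exponential phase, before the pH drops much below 4.5.
- They may be growing steadily but too slowly for the schedule, with the dense starting inoculum flattering day one. Longer intervals would then keep them going.

To tell these apart, run lines at 28, 32 and 35 for five transfers, plus a second 35 line that you transfer whenever it reaches about half its usual final turbidity. Record OD and pH each time, and leave the old tubes incubating another day. If the line transferred by turbidity keeps slowing and stalls, it's heat damage. If it keeps up a brisk pace, it was acid, and if it's slow but steady, you were simply diluting too often.

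If you just want your culture back, restart from the freezer or a healthy 28 °C tube and stay at 28 to 30, in maltose broth with fresh yeast extract at about pH 5.6. For more speed, try 30 with prewarmed broth or a larger inoculum. Don't make freezer stocks from the fading line.

Should an experiment need 35, inoculate each run fresh from 28 and treat it as a heat stress condition. Trust a new routine temperature only once the density has held for five or more transfers.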